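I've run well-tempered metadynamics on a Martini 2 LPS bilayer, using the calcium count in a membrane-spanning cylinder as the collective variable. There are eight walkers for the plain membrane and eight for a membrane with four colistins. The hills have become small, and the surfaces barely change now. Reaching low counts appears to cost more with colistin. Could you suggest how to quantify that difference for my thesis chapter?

First establish whether the membrane stays fluid at those counts. Martini 2 sugars, ions and water can freeze as calcium is withdrawn, and colistin reduces the withdrawal needed. That could turn easier removal into apparently harder removal. Hills also shrink when a walker is stuck.

1. Cut each walker into continuous, equally long segments that stay within narrow count ranges. Pooling separate visits could blur frozen patterns. If visits are brief, extend snapshots under fixed restraints.

2. For each segment, average the lateral densities of calcium, LPS core and headgroup water separately. Look above all for water collecting into fixed spots.

3. Calculate lipid A phosphate RMSF, √⟨|x − ⟨x⟩|²⟩, and compare it with equally long unbiased segments without colistin. Reduced motion alongside spotty maps identifies freezing.

4. Quantify the difference only over counts where both membranes move. If the extra cost appears together with freezing, write that you cannot distinguish it from a change in binding.

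The evidence here is limited to one membrane composition, and this filtering is unvalidated, so seek atomistic confirmation of the sign.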